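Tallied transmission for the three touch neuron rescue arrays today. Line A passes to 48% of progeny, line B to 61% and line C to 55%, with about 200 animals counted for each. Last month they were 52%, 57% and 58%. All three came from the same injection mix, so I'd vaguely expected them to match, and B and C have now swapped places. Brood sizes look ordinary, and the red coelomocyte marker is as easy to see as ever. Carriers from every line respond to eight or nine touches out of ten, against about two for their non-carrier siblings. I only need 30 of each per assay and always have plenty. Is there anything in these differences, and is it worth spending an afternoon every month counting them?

No, there's nothing to worry about, and I'd drop the monthly counts. With 200 animals, each estimate has a 95% margin of about seven percentage points, and a difference between two counts has a margin of about ten. Your lines moved by only three or four, so B and C swapping places is ordinary sampling noise.

Line A may really transmit a little less, but that would be normal too. Each array assembles independently, with its own size and composition, so lines from one mix needn't match. What matters is that all three rescue strongly against their own non-carrier siblings, and you have plenty of animals.

Keep picking several marker-positive L4s at each passage, freeze all three lines if you haven't, and record approximate transmission of 50%, 59% and 57% for your methods. Count again only if carriers become noticeably scarce, the marker changes or rescue weakens. The afternoon is better spent on touch assays.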